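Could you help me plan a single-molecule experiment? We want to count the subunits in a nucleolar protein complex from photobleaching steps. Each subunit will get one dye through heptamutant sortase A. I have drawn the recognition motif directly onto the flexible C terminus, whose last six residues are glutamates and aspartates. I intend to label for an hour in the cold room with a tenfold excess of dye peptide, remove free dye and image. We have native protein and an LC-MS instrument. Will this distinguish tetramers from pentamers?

Your count depends on labeling nearly every subunit. If subunits are labeled independently with probability p, the fraction of pentamers carrying five dyes is p to the fifth power. Poor labeling therefore makes pentamers resemble smaller complexes, and your junction puts you at risk of it.

Start with the five residues just upstream of the motif. Yours are all acidic, which can hold back sortase however mobile the terminus is. The main change I recommend is to add one glycine between those residues and the motif, while preserving the usual extra glycine on its far side. If the complex cannot survive hours on the bench, accept a ten-residue glycine-serine spacer instead.

Next, move a small test reaction out of the cold room. Try 50 µM subunit and 10 µM enzyme at room temperature, pH 6.8 and 50 mM NaCl, withdrawing aliquots every 30 minutes for four hours. With 10 mM triglycine, you could expect high conversion in about four hours for the short spacer, or about half an hour for the long one. That is a 200-fold excess, however, so run your test with your own dye peptide at tenfold excess. You may need more time or more dye.

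Measure each aliquot by LC-MS and integrate the deconvoluted peaks. Divide product area by the total for product, unreacted subunit and any hydrolyzed subunit. An acetonitrile adduct at +41 Da belongs with whichever species carries it. Harvest when product stops rising, and use the final batch's labeled fraction in your counting model, allowing also for dyes that never fluoresce.

Before imaging, compare labeled and native complexes by spectroscopy or a functional assay, since the modification could affect assembly.

The acidic effect has been characterized only narrowly, and its mechanism is unsettled. Let your aliquots establish the timing before you book the microscope.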